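Dear colleague,

How would you ever learn that a rule was rejecting the wrong things? Biochemists often insist that two proteins each pull the other out of an extract before calling them partners. Real members of membrane complexes frequently manage only one direction, possibly because a tag is buried. Their migration together on a native gel supports what the rule denies.

Microbiologists who sort bacteria with a sugar-binding protein likewise drop species undetected before sorting. Some are true binders that were simply rare, as testing them in pure culture can reveal. In both fields, a requirement excludes one kind of real case, and only separate evidence exposes the loss.

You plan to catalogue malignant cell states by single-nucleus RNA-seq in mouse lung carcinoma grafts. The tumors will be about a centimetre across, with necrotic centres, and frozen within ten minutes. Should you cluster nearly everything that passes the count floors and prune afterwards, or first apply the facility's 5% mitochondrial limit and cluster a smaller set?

That limit would be your two-way requirement, and the centres may supply your excluded class. In human anaplastic thyroid carcinoma, tissue dying in the body yields mitochondria-rich nuclear profiles that can include much of the cancer. I can only suspect this in your grafts, but if it holds, filtering first would erase states from your catalogue.

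So cluster first. Prefer blocks with a RIN of 7 or more, and set the mitochondrial ceiling near 50%, treating that as a starting point. Subcluster the mitochondria-rich nuclei and inspect lineage, proliferation and inferred copy number. Your equivalent of the gel or pure culture is an adjacent section, which should show cleaved caspase-3 if cells were dying by apoptosis before isolation. Keep the populations this evidence supports, discard low-complexity clusters of no clear lineage, and build the catalogue with and without the mitochondria-rich nuclei.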